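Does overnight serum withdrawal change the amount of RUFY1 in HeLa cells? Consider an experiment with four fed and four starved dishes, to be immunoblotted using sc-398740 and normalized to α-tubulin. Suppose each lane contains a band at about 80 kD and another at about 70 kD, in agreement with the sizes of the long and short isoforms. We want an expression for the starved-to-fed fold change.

A band's intensity reflects everything the antibody binds at that position. After background subtraction and tubulin normalization, and within the linear range, the upper band is U = aL, where L is the amount of long isoform and a is a detection factor.

The lower band has no such relation to RUFY1. With sc-398740 in HeLa, it is non-specific and withstands RUFY1 knockdown. Whether the short isoform adds a little to it is unsettled, but it comes mainly from something else. Call it B.

Let starvation multiply L by f. With B constant, summing the bands gives

R = (fU + B)/(U + B) = 1 + (f − 1) × U/(U + B).

Since U/(U + B) is below one, the change shrinks. If the bands start equally strong, for example, a true halving reads as 0.75.

Omitting B gives fU/U = f, whatever B's source. Therefore calculate mean U(starved)/mean U(fed) from the 80 kD band alone, and report it as the fold change in long-isoform RUFY1.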